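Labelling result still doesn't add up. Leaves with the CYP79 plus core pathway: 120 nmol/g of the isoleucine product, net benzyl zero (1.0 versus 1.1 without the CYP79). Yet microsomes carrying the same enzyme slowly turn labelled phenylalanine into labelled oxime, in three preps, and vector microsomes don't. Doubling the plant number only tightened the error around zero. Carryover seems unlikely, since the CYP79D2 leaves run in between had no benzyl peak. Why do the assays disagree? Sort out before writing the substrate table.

The assays may well agree, and my subtraction is the likeliest problem. I treated the 1.1 nmol/g without the CYP79 as a fixed background, but the CYP79D2 leaves have no benzyl peak at all. Provided they also carried the core pathway, that means the background can disappear when an active CYP79 supplies other oximes. These may outcompete the trace of endogenous phenylalanine-derived oxime for the core enzymes, though the cause is uncertain.

At 120 nmol/g of isoleucine product, my enzyme probably suppresses that background too. Much or all of its 1.0 nmol/g could then be its own product, just under 1% of the main one, which fits the slow microsomal turnover. More plants couldn't help, because they only measured the wrong baseline more precisely.

First I'll check the existing CYP79D2 runs for the same core mix and strain doses, comparable aliphatic product levels, normal internal standard and a detection limit well below 1 nmol/g. Spiking benzyl glucosinolate into that extract at the equivalent of 1 nmol/g will show whether ion suppression is hiding the peak.

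Then I'll run one matched infiltration on six plants, with the core pathway plus empty vector, my CYP79, a catalytically dead version or CYP79D2, all at equal ODs. If benzyl persists with the dead enzyme and my active one but vanishes with CYP79D2 at similar flux, that supports weak real activity in leaves. CYP79D2 still isn't a replacement blank, since my enzyme may suppress the background less. If the dead enzyme also removes it, expression burden is the likelier mechanism, but the original subtraction is still wrong. Feeding leaves labelled phenylalanine wouldn't settle this, since both routes would pick up label.

If the CYP79D2 comparison fails, I'll measure phenylacetaldoxime and its conjugates in leaves without the core genes, and give microsomes both amino acids together to see whether isoleucine simply outcompetes phenylalanine.

For the table, isoleucine is the main substrate and phenylalanine is a minor substrate in vitro. I'll give the unsubtracted leaf values with both controls and the detection limit, and mark the leaf activity on phenylalanine as unresolved pending those checks, with my enzyme contributing between 0 and 1.0 nmol/g before sampling error. I'll also name the core pathway used, since the product profile can shift with it.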